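Growing a burdened population enriches whichever members escape the burden.

Some yeast CRISPR plasmids use the same promoter twice. Recombination between the copies probably discards editing machinery while keeping the selectable marker. Spared the cost of cutting and repair, those cells form large colonies, which tend to be poorly edited.

In dividing T cells carrying an HIV reporter, integrated copies dwindle, probably because cells expressing viral genes are outgrown. Cultures given a drug that also silences the virus may keep more of their copies, so a late harvest can understate how well it blocks integration.

In both, growth changes what is being measured.

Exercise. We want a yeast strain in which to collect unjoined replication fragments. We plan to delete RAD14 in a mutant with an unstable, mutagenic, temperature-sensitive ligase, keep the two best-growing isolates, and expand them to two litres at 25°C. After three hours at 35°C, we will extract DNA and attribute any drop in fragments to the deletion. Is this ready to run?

Solution. The plan expands impaired cells and prefers the healthiest, which favours any that have lost the impairment. These isolates correspond to the large colonies, and the expansion to the wait before harvest. Such strains can regain ligase, probably through suppressors. Fragments would then be scarce, and the deletion wrongly credited.

Picking small colonies is no guarantee here, since selection continues in the flask. Add a ligase immunoblot before interpreting any rescue. Sample both expanded isolates, the single mutant and the wild type after three hours at 35°C, and include a loading control. Use only cultures as depleted as the single mutant. If ligase is restored, even in both isolates, withhold the claim about RAD14 and dissect fresh tetrads, blotting those strains too.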